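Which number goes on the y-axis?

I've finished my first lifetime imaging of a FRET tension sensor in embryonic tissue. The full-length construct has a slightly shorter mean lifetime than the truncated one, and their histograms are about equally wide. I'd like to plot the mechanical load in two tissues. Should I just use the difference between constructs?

That difference would be negative, and readers might mistake it for compression. Pulling lowers FRET, so the truncated construct ordinarily has the shorter lifetime. Your ordering can occur with working nuclear envelope sensors in mouse embryos, though evidence is slim and there is no general correction. Equal widths don't imply failure either.

Start by ruling out the fit. Autofluorescence decays quickly and drags down dim samples most. Get the fast lifetime from a biexponential fit of all the photons in each field, lock it for each cell, and use only the slow lifetime. Cut off the background-dominated tail with a consistent automatic rule.

Now compare the means again, alongside a donor-only sample, which ought to be highest. See whether the truncated protein goes where the sensor goes and gives one value across both tissues. If both constructs shift together, suspect an artefact.

The deciding experiment is to change force on the intact sensor. Look for a lifetime drop with Rho-kinase inhibitor versus vehicle, then stretch and examine both mean and variance. If it responds, plot its own lifetime in each tissue, one point per embryo, with the control displayed separately.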